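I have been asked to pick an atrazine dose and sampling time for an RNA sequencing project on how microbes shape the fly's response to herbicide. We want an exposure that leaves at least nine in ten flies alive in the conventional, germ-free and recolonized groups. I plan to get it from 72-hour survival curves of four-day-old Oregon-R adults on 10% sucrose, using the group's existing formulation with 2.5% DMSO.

The sequencing will only be as good as the curves used to choose its dose. On sucrose, 2.5% DMSO is itself lethal to a significant share of young germ-free Oregon-R adults, despite being tolerated by conventional ones. I could keep cutting the atrazine to meet our survival target when the solvent was doing the killing. We would then pay to sequence flies that had received little herbicide and a harmful amount of vehicle. I don't need to know why they are sensitive to avoid that.

First, I'll reformulate at 0.25% DMSO for all three groups. That level can deliver 2 mM atrazine over 72 hours. The 400× stock for that dose is 800 mM, added at 250 µL per 100 mL. Lower doses will have their own 400× stocks, keeping the solvent constant.

Second, before any atrazine is fed, I'll put each group on 0%, 0.25% and 2.5% DMSO, with three vials per combination. These 27 vials will use the same fly age, sucrose solution and 72-hour duration as the real exposure. Recolonized flies belong in this check, because adding bacteria back may not bring tolerance with it.

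Third, I'll confirm that every group thrives without solvent and see whether 0.25% matches that. If even one group does worse, I'll reduce the level for everyone and recheck it.

Fourth, I'll collect the dose curves, with vehicle-only and solvent-free vials for each group. The effect of atrazine will be the change from that group's vehicle survival.

Finally, I'll select the highest dose that keeps at least 90% alive in all three groups at a common sampling time. Those exposures will go for sequencing at the same checked DMSO level, each paired with vehicle-fed flies of the same microbial condition.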